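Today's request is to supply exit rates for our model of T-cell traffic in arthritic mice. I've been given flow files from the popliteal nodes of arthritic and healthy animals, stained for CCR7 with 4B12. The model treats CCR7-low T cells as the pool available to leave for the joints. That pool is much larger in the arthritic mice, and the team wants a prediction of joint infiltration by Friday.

Every prediction will inherit whatever that gate gets wrong. If arthritic nodes are rich in CCL19, bound ligand could block 4B12 and push receptor-rich cells into the low gate. I could end up assigning fast exit to cells being told to stay.

The files can't resolve this, so I'll request fresh, cold cells from both groups, split by animal. One portion gets a mock wash, and the other gets ice-cold 0.2 M acetic acid plus 0.5 M NaCl. Immediate neutralization in cold buffered medium, two washes and identical staining follow, with viability dye and fluorescence-minus-one controls.

Since reports of masking conflict, we'll first try 15–60 seconds on healthy cells loaded with CCL19 on ice. We'll keep the shortest wash that recovers signal without hurting viability, lineage markers or unloaded cells' CCR7.

If arthritic cells brighten to match stable washed controls, the extra pool probably reflects occupancy, and I won't model it as departing. If some stay dim, I'll ask for permeabilized staining and mRNA. Either way, my rates remain provisional until we have ligand measurements and either node and joint counts or egress data.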